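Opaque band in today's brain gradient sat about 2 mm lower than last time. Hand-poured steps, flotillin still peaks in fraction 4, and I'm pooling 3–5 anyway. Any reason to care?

No, carry on and pool 3–5 as planned. A 2 mm shift is ordinary variation for hand-poured steps. The band collects at a sucrose interface, so its height mostly reflects the volumes you layered and how much they mixed. In a typical 14 mm wide tube, 2 mm is only about 0.3 mL, which a slightly smaller bottom layer could easily account for.

Flotillin is the more useful guide, and it still peaks in fraction 4, in the middle of your pool. If you collect 1 mL fractions, the shift is about a third of a fraction, and you have a whole one to spare on either side. A little material may have moved between neighbouring fractions, but pooling cancels that out. There is no need to repeat the gradient or treat this prep differently from the last.

I'd only look into it if the flotillin peak moved to the edge of the pool, a substantial share began turning up in fraction 6 or beyond, or the band sank further with each run. In that case, check the sucrose stocks with a refractometer or make them fresh, and confirm the volume of homogenate going into the bottom layer.

For next time, mark the interfaces on the tube as you pour and take a quick photo after the spin. You can then judge the band against its own interface, which tells you more than its height in a different tube.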